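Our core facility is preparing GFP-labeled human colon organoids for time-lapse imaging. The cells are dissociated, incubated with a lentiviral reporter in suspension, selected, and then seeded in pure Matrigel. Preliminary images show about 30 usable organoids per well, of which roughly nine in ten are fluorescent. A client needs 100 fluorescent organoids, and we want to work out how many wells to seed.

Labeling requires the vector to reach the cells, and set Matrigel largely prevents that. When vector must be added after gelation, mixing Matrigel 1:1 with 0.5 wt% alginate microgels mostly removes the obstacle. Here, however, the cells meet the vector in suspension, before any gel surrounds them. Their descendants inherit the integrated reporter, so nothing needs to cross the matrix, and pure Matrigel is fine. Each well supplies 30 × 0.9, or 27, fluorescent organoids. Dividing 100 by 27 and rounding up gives four wells, which can be seeded as usual.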